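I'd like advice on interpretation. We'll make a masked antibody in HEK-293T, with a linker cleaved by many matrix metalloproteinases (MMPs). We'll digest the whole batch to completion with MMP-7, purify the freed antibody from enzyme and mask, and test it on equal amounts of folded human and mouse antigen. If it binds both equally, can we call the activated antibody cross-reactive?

Most people would worry about MMP-7 damaging the antigens, but your purification removes it.

You are applying a treatment that the culture may also deliver, which ordinarily raises the untreated baseline and hides the effect. Platelet lysate does something similar by stimulating interferon signalling in supposedly resting cells.

Indeed, HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask such constructs almost fully. Marimastat suppresses this incompletely, whereas deleting all five genes can stop it. Labs report mixed results, so anyone measuring masking should check for early cleavage.

That error needs an undigested baseline, though, and your question uses none. Every molecule ends up unmasked, whichever enzyme reaches it first, and both antigens meet the same preparation. Use your ordinary cells and run the two binding curves. If they match, you can call the activated antibody cross-reactive.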